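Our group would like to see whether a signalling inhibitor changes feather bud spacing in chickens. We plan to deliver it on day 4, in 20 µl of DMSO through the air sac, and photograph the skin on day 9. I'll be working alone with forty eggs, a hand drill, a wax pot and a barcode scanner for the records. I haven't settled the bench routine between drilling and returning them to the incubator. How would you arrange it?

I'd arrange it around the interval just after delivery, when the dose is still concentrated in one place. During such an interval, a specimen's orientation can decide which tissue takes the brunt, and any chore that delays moving it prolongs the contact.

You'll hold each egg blunt end up to inject it, and at this age the embryo floats to the top, close under the air sac. That is probably why people report extra deaths when dosed eggs stand for even a few minutes. The evidence is practical experience without a controlled comparison. Still, scanning or waxing a standing batch could leave you with fewer skins to photograph, and persuade you that a useful inhibitor dose is lethal.

Get each egg sealed and onto its side immediately after dosing. Candle and mark the air sacs first, attach the barcodes, melt the wax and set a horizontal rack beside your hand. Then take one egg, disinfect and drill it, and release the 20 µl onto the inner shell membrane, leaving that membrane intact. Close the hole and lay the egg down, aiming for seconds. Scan it only once it is lying there, and then start the next. Alternate inhibitor and vehicle eggs, and carry them all back horizontally to continue incubating on their sides at 37.5°C and 60% humidity.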